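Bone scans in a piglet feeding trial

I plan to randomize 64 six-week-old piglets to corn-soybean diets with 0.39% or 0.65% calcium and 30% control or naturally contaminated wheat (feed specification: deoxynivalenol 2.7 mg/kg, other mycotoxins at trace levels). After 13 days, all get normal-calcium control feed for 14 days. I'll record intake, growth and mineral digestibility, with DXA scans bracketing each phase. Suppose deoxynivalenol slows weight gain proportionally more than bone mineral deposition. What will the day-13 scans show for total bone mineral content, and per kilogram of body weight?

The wheat is naturally contaminated, so it could carry other toxins, particularly zearalenone, which comes from the same Fusarium moulds. To confuse the result, these would have to reach doses that affect growth or bone within 13 days. Your specification puts them at trace levels, whereas 2.7 mg/kg deoxynivalenol is well within the range that reduces intake and gain in piglets. It is therefore reasonable to attribute the effect to deoxynivalenol.

The scan results then follow from your supposition. Randomized groups start with similar weights and bone mineral. If exposed piglets fall further behind in weight than in mineral, the ratio rises. For illustration, finishing 8% lighter with 2% less mineral gives about 6.5% more mineral per kilogram.

At day 13, compared with controls on the same calcium level, exposed piglets should have similar or slightly lower total bone mineral content, but more per kilogram of body weight. The 0.39% calcium diet should lower both measures relative to 0.65%. The higher ratio with deoxynivalenol reflects lighter pigs whose mineral deposition was relatively spared.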